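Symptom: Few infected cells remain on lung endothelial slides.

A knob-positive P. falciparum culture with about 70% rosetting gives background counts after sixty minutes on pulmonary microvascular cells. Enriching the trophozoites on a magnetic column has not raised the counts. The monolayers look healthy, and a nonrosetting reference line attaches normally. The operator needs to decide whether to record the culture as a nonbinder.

Likely cause: Mature parasites arrive already wrapped in uninfected cells, which probably mask their surface. Removing those partners on a column makes the infected cells clump together instead.

Remedy: Change both the starting stage and the wash.

1. Skip the column. Load 500 µL per well of synchronized rings (5% parasitemia, 1% hematocrit) in endothelial medium, so that they settle before rosetting begins. Omit heparin, which can inhibit binding.
2. Coculture overnight (37°C, 5% CO₂), confirming maturation to pigmented trophozoites by smear.
3. Do not rinse or dip, since bound cells detach easily. Take off the chambers and prop the slide cell side down in warm, bicarbonate-free RPMI (pH 7.2) for 30 minutes.
4. Fix for one hour in 2% glutaraldehyde, stain with Giemsa and score ten or more preset fields as infected cells per mm².

Verification: This fix has not worked in every lab. Test it beside a trophozoite start, washing samples and nonrosetting positive and negative controls alike. Confirm by immunostaining that attached cells carry the rosetting PfEMP1 variant.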